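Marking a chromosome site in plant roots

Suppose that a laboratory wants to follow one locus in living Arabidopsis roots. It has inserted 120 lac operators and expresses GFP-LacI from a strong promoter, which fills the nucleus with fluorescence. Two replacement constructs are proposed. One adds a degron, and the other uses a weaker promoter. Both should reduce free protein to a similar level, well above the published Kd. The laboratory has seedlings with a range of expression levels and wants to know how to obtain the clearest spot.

The weaker promoter is the better choice. Although both constructs reduce free protein, a degron can also destroy molecules sitting on DNA. Each loss empties a site, so

Kd,app = (koff + kdeg)/kon,

where the constants describe dissociation, degradation and association. The apparent Kd rises by 1 + kdeg/koff. For a slowly dissociating protein below saturation, spots can be an order of magnitude dimmer at equal background. Exposure is a poor remedy, because a tenfold dimmer spot needs about a hundredfold longer exposure when background shot noise dominates.

After securing a stable protein, place GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can help severalfold. Excluding nucleosomes offers much less.

Binding should then be measured in the roots, since in vitro affinity can greatly overstate it.

1. Image a range of expression levels with identical settings, including unlabelled roots for autofluorescence. Analyse each variant separately.
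2. For each nucleus, integrate the background-subtracted spot and a surrounding ring.
3. Find the plateau where spots stop brightening as background rises. Assign it N molecules, two per operator, or 240 for one array.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every nucleus is saturated, report only an upper bound.
6. Select the lowest expression that approaches saturation.

Confirm that the plateau scales with operator number and that concentrations agree with tagged proteins of known abundance. An incompletely filled plateau inflates the estimated Kd.

These expectations rest on limited evidence from yeast, and a degron may also interfere with binding directly. The penalty in plants should therefore be measured at matched background. It should be small at saturation or when dissociation is much faster than degradation.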